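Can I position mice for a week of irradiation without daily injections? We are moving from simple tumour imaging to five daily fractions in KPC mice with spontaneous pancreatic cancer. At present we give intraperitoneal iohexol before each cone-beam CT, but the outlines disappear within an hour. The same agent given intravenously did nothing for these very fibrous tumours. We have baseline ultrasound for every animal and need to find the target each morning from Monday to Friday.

**Best answer:** Spontaneous KPC tumours slowly accumulate the liver contrast agent Fenestra LC and can retain it for at least six days. By 24 hours they are unevenly enhanced, in places as strongly as liver, so one injection may cover your week.

Your intravenous result does not argue against this. Iohexol is cleared within minutes, and a poor blood supply does not prevent a longer-lasting agent from building up. Even Fenestra LC shows mainly vessels after one hour.

I would organise the week as follows.

1. Beforehand, try the supplier's dose in a few mice with known tumours. The supporting evidence is sparse and qualitative, and nobody has established why the agent stays there.
2. Give the intravenous injection on Sunday, about 24 hours before planning.
3. On Monday, acquire 1440 projections at 60 kV and 0.8 mA. Allow roughly 6 cGy for each scan in your dose records.
4. Take liver and spleen as your bright references and kidney as your dim one. Pick out the blotchy mass by its form and location, and match it to your ultrasound.
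5. Draw around the entire mass. Selecting only bright voxels could leave some tumour outside the beam.
6. On later mornings, inspect the remaining contrast before considering another dose. Expect the rim to become the brightest part towards the end of the week.

To verify your aim, deliver 4 Gy to a pilot animal and collect tumour, kidney and duodenum an hour later for γH2A.X staining. Tumour should stain and spared kidney should not. Neighbouring duodenum often receives radiation as well.

If an animal enhances poorly, fall back on 250 µl of intraperitoneal iohexol about eight minutes before each scan, using ultrasound to identify the mass.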